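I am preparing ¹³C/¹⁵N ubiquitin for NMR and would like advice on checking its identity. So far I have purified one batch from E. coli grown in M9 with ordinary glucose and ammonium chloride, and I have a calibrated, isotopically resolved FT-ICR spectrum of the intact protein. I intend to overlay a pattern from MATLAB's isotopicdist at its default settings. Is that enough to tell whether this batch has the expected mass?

Ordinary glucose and ammonium chloride give this batch natural isotope abundances. The peak placement errors associated with isotopicdist arise when its abundances are edited to nearly 100% ¹³C and ¹⁵N. Your sample is the kind it was designed for, so go ahead with the defaults. Enter the formula of your construct, including any tag remnant, and convert each simulated mass M to (M + 1.007276z)/z for charge z. Scale the two patterns to equal height and compare corresponding isotope peaks. Agreement within your instrument's usual accuracy supports the expected mass.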